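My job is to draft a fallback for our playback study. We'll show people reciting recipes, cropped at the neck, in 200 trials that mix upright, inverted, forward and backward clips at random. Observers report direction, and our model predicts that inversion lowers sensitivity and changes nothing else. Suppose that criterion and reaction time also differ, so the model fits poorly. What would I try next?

I could add parameters, but the task has an irrelevant cue that is easy to see and maps naturally onto the answers. A cue like that, changing without warning, may both steer choices and interrupt concentration.

Upright probably suggests "forward", and orientation switches probably hold up inverted trials most. That would give exactly these extra effects, and I might reject a sound model over them.

Interleaving can generate criterion and speed differences by itself, so my next step would be a blocked control: 100 trials per orientation, a break between, half the observers in each order, and directions balanced and shuffled within blocks. Ideally I'd randomly assign new observers to this or the mixed version and test the design-by-orientation interaction. If the sequence is responsible, blocking should shrink both unwanted differences and leave the sensitivity gap.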